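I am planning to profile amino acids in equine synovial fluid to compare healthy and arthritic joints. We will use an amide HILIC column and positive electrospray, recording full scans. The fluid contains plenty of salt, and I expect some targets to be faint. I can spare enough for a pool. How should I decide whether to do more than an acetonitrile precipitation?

Try cation-exchange cleanup on the pool, scoring salt removal and target response separately. In human plasma on amide columns, it cuts the sodium cluster over tenfold while enlarging most late amino acids' [M+2Na−H]⁺ peaks. That rise is not established for joint fluid, but demanding smaller adducts could make you discard a useful preparation.

Precipitate six 100 µL aliquots with 300 µL of cold acetonitrile each, and spin. Reserve three as controls. Put the others through 30 mg Oasis MCX cartridges conditioned with methanol and water, collecting the flow-through. Follow with 500 µL of methanol and 500 µL of 1:1 methanol:water, both with 0.0125% ammonium hydroxide, and combine each cartridge's fractions. Dry all six preparations and take each up in 100 µL of 90% acetonitrile. Carry a blank through to identify plasticizers.

Compare the sodium formate band at m/z 226.95, then each target's absolute protonated and adduct areas. If the band shrinks and your targets improve, adopt the cleanup even if adducts grow. Otherwise, run the joint samples with precipitation alone.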